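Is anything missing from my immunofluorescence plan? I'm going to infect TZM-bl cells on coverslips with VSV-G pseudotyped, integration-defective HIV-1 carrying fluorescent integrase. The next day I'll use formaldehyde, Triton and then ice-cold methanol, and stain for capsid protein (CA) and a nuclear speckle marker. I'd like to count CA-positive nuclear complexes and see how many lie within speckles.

Your plan is fine. There is a known trap in nuclear CA staining, but your cells and preparation avoid it.

The trouble comes in SupT1 and activated primary CD4+ T cells. There, nuclear CA remains largely out of reach of antibodies after methanol alone, which makes the complexes look uncoated. Those cells need a pulse of the capsid-binding drug PF74 before fixation as well.

You are using TZM-bl cells, which derive from HeLa. In that line either treatment gives clear nuclear staining, and you already have methanol. Adding PF74 would actually work against you, because at 15–25 µM it can move complexes out of the speckles you want to map.

Here is the whole procedure.

1. Rinse the coverslips and fix with 4% formaldehyde for 15 minutes.
2. Wash, then permeabilize with 0.5% Triton X-100 for 10 minutes.
3. Cover with ice-cold methanol for 10 minutes. This is the step that exposes nuclear CA in your samples, so it matters most.
4. Return the cells to buffer, block, and apply your primary and secondary antibodies, with a nuclear counterstain. Process an uninfected coverslip alongside to establish background.
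5. Acquire z-stacks at fixed settings, including some virions attached to the glass.
6. Build three-dimensional spot masks from the integrase channel, so that CA brightness doesn't determine which complexes get counted.
7. Measure CA within the nuclear masks, subtract background and scale to the glass-bound virions.
8. Segment the speckles separately and count the CA-positive complexes that fall inside them.

When you write it up, call the objects complexes or spots, as each may contain more than one capsid, and intensity doesn't tell you whether a shell is intact. Run it as you proposed, with methanol and no PF74.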